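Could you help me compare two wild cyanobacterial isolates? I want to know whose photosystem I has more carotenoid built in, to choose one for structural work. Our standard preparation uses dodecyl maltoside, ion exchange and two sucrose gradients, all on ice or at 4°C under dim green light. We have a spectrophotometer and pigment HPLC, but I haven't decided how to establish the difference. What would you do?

Bleaching is most people's fear, but your cold, dim handling takes care of that.

My concern is that you want the contents of a particle, and both instruments report the contents of a tube. Anything collected alongside is then mistaken for cargo. Vesicles harvested from infected cultures come down with virus particles, for instance, so viral RNA gets listed among their contents.

Your fellow traveller would be carotenoid stuck to the outside. It would inflate either measurement, and you might choose the isolate that merely purifies less cleanly. I can't predict which that is.

Photosystem I can retain different amounts of loose carotenoid even after two gradients, so use persistence as your test. Record a difference spectrum, scaling each sample by its 550–750 nm area. Dilute both twofold with sucrose-free buffer, run fresh 10–30% gradients side by side in 0.05% dodecyl maltoside, and collect the same oligomer. Subtract again. Count only features at 350–520 nm that keep their shape and size, and confirm those by HPLC of the repurified material.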